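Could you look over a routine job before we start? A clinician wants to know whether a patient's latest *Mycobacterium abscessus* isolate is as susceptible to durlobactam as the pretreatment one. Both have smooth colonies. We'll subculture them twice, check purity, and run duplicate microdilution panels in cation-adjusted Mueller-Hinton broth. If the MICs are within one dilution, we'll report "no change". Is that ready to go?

Not quite, because of what you intend to say about a negative result. Finding no difference is reassuring only if the test would have shown one. Some differences between strains appear under certain growth conditions and nearly vanish under others, however carefully the work is done.

Your panels test growth in liquid only, and that is where durlobactam resistance can disappear from view. The clinician might be told that the isolate is unchanged when it isn't. This is established for laboratory strains in 7H9, and its cause is unknown. Mueller-Hinton hasn't been examined, so I suspect your broth without being able to say that it fails.

The gap can be wide. When *M. abscessus* loses PonA1, its agar MIC can climb more than sixteenfold while its broth MIC moves one dilution or none. Please settle the question by agar dilution. Put both isolates and the type strain on 7H10 containing doubling concentrations from 1 to at least 128 mg/L, with drug-free wells. Use 15 µL spots at an OD600 of 0.05, and read after five days at 37 °C. Report an independently repeated rise of at least fourfold as reduced susceptibility, noting that this is no clinical breakpoint. If matching broth values must go out first, write "resistance not excluded, agar result pending".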